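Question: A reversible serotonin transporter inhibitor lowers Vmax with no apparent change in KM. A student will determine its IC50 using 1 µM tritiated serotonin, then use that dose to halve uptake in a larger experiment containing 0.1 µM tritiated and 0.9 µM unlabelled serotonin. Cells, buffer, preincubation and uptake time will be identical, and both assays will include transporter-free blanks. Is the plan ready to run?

Model answer: Background uptake could distort the IC50, but the blanks allow it to be subtracted. The plan also transfers a potency between assays with different substrate recipes. Such transfers can fail when a change in substrate level moves the protein into a form that the inhibitor binds more tightly. Raising serotonin, for instance, enriches inward-facing transporters, and can cut an apparently noncompetitive inhibitor's IC50 about threefold.

That requires the serotonin concentration to change. Here the total is 1 µM in both assays, and the transporter handles labelled and unlabelled molecules alike. With the other conditions fixed, the balance of inward and outward states is the same, and so is the IC50, whatever the inhibitor's mechanism. The student should run the plan as written, using the measured IC50 to obtain about half the control uptake.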